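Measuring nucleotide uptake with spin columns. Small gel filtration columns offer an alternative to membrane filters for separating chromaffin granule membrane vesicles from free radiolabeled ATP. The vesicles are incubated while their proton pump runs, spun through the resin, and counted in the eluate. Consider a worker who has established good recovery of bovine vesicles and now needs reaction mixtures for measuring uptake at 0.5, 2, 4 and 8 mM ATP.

A single buffer seems the fairest choice, but uptake rises and then falls with chloride, and the peak moves to higher chloride as ATP increases. One mixture can thus inhibit the low-ATP samples while underactivating the high-ATP samples, however the vesicles are collected.

First, hold each ATP concentration steady with creatine phosphate and creatine kinase, since little accumulates without regeneration. Pyruvate kinase is unsuitable because roughly 20 µM phosphoenolpyruvate halves uptake.

Second, account for every anion. About 3 mM sulfate or phosphate also halves uptake, and bromide mimics chloride at lower concentrations. Add magnesium as acetate, and balance salts with acetate or gluconate.

Third, and most importantly, test 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride at every ATP concentration. Subtract a matched bafilomycin blank from each point, as some two fifths of the signal can be independent of the pump.

Fourth, locate the peaks and fit optimal chloride = a + b × [ATP]. Expect roughly 5 mM at 1 mM ATP, and perhaps 10 to 20 mM at 4 to 8 mM ATP. Choose working mixtures from this line, staying within the measured range. Any Km obtained at fixed chloride applies to that concentration alone.

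Fifth, measure membrane potential with oxonol V. Around two thirds of the signal should persist at 100 mM chloride, where uptake is practically absent, so lost driving force does not explain the collapse. The remedy is less chloride, and neither ammonium nor nigericin will restore uptake.

Finally, run a chloride-free control with potassium acetate and nigericin. Substantial uptake should remain, since chloride is a regulator that transport can do without.

These guide values need confirming in each preparation. The cause of the shift is unknown, and free magnesium may contribute. Purified transporter in liposomes driven by a potassium diffusion potential shows no clear inhibition at high chloride and needs its own curve.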